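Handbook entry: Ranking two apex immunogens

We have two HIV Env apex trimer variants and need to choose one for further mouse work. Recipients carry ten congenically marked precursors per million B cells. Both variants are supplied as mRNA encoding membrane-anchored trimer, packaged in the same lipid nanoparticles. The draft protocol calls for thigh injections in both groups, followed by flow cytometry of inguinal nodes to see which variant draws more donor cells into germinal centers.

1. Check what each syringe contains. Soluble apex trimer in Sigma adjuvant can look inactive against rare precursors when given intramuscularly, and needs an intraperitoneal test with a spleen readout. Both candidates here are mRNA-LNP, which primes well from muscle, so follow the draft as written.
2. Confirm splenic precursor frequency in spare recipients, because recruitment depends on how many cells engrafted.
3. At 24 hours after transfer, give each mouse 10 μg of its assigned mRNA-LNP in 100 μL total into the thigh muscles, within approved volume limits. Holding dose, carrier, and site constant lets you attribute differences to the constructs.
4. Harvest inguinal nodes on day 13, since they drain the injection area. Include a day 42 cohort if persistence will affect your choice.
5. Stain with antigen and epitope-knockout probes to establish that donor cells recognize the intended site.
6. Rank the variants by donor percentage among germinal center B cells, allowing for variation between mice. This comparison needs no intraperitoneal group.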